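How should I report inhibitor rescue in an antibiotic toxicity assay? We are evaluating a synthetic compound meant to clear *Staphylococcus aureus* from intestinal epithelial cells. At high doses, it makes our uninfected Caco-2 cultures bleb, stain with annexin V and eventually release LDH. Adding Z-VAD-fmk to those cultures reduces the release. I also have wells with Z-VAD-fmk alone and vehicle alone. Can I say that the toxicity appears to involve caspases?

Yes, that is a fair reading, and your controls allow the usual calculation. Subtract the Z-VAD-fmk-only signal from the signal with antibiotic plus Z-VAD-fmk. Subtract the vehicle-only signal from the signal with antibiotic plus vehicle. Protection is one minus the first difference divided by the second. Work it out for each independent experiment, and report the mean and spread with the doses and exposure time.

The same rescue becomes harder to interpret when epithelial cells contain live *S. aureus*. The bacterial protease staphopain A promotes a similar-looking death, and Z-VAD-fmk can inhibit that enzyme too, so protection might arise on the bacterial side even with identical colony counts. Your cultures are uninfected and your compound is synthetic, which leaves no source of staphopain A. You do not need protease mutants or bacterial enzyme assays.

You can write that Z-VAD-fmk reduced antibiotic-induced LDH release, supporting a role for caspases. Mention the familiar possibility of effects on host cathepsins and calpains. A caspase knockout would strengthen the case if you later want to claim strict dependence.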